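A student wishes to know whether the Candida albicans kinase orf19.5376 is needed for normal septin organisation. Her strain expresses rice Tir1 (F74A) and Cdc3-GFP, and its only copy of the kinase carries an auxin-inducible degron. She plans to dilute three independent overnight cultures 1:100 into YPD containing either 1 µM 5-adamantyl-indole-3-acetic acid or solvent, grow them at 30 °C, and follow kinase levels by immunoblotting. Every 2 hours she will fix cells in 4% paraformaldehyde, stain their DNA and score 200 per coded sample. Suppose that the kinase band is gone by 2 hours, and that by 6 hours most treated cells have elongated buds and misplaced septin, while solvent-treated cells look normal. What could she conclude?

If her conclusion turned out to be wrong despite clean controls, where would I look? The solvent culture covers the tag, Tir1, dilution into fresh medium and fixation, while the blot confirms depletion. Neither shows what the auxin analogue does independently of this kinase. It would have to disrupt morphogenesis in most cells by itself, or make Tir1 destroy something else important. Natural auxin can affect fungal growth and filamentation, but generally at concentrations tens to hundreds of times higher or more. The F74A receptor is used precisely because it works with so little ligand. At 1 µM, I think this explanation is unlikely, and treating the Tir1 Cdc3-GFP parent without the degron would readily check it.

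I also wonder whether fixation could distort the septin signal. Paraformaldehyde can dim GFP, but both groups receive it, and the solvent-treated cells retain normal structures. It also cannot make a bud grow long. An artefact would have to affect only depleted cells and happen to accompany a real shape defect, which seems remote.

The remaining question is how direct the requirement is. Candida elongates its buds after many kinds of cell-cycle delay, and septin patterns can change as a consequence. Four hours between loss of the band and the scored phenotype is roughly two or three normal cycles, enough for secondary effects. That limits claims about mechanism, but she asked whether the kinase is needed. Her earlier samples and DNA staining can help show whether septin defects precede elongation or nuclear division problems.

I think she can conclude that orf19.5376 is needed for normal septin organisation and bud morphology during growth in YPD at 30 °C. She cannot yet say that it acts directly on septins, or that its catalytic activity is the required feature, since the degron removes the whole protein.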